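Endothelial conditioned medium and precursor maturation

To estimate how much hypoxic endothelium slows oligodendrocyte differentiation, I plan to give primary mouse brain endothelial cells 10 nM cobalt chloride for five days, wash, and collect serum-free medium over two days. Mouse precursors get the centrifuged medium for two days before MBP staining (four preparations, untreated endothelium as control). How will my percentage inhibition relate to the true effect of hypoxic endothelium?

The calculation treats the difference between cobalt-treated and untreated endothelium as equivalent to the difference between hypoxic and oxygenated endothelium. Cobalt leaves oxygen available and imitates part of the response by inhibiting the hydroxylases that mark HIF for destruction. This usually takes roughly 100 micromolar, about ten thousand times the proposed 10 nM. Five days of exposure may allow some accumulation, but is very unlikely to bridge that gap, particularly if serum proteins bind the metal. The treated cells will probably be almost indistinguishable from controls.

The collection step weakens the contrast further. HIF is degraded within minutes once hydroxylation resumes, so two days in cobalt-free, oxygenated medium largely samples recovery. Retained cobalt and longer-lived downstream changes could preserve some response after an effective dose, but there is little to preserve here. The untreated control cancels shared effects such as serum withdrawal and nutrient depletion, but cannot correct for a missing stimulus.

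Cobalt carried over to the precursors could in principle inhibit maturation directly, but washing after a 10 nM exposure leaves a negligible amount.

The measured inhibition will therefore most likely be near zero, underestimating any real inhibition by hypoxic endothelium, and a small difference could not safely be attributed to hypoxia. The better design is to condition the medium at roughly 1% oxygen, confirm HIF-1α stabilisation and a target such as VEGF, and compare it with normoxic medium matched for viable cell number, glucose and pH. If cobalt is retained, it needs titrating in the micromolar range with a carryover control, and the result should be described as an effect of chemical HIF activation.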